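A bat leaving a cool roost can still have cold skin. Researchers who treat that departure reading as normal warmth set their torpor threshold too low and miss torpor. Some reproductive classes are affected more than others, so comparisons between groups are biased too.

Chemists who normalise a chlorine signal to lead-containing reagent ions have a related problem. Phosphorus suppresses those ions more than the signal, probably because their products still react, and chlorine is overestimated. In neither case does the reference behave as assumed, and repetition preserves the error.

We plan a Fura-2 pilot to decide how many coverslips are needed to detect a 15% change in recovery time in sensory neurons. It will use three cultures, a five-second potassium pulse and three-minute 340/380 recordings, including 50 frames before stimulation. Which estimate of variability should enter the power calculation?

Those recovery times will inherit any misbehaviour of their reference, and averaging cannot remove a shared bias. Our counterpart to the departure reading or reagent ions is the 380 signal, which may fade at a different rate from the 340 signal. Upward drift lengthens recovery and downward drift shortens it, potentially by as much as the effect sought. Variable drift would also inflate the sample size.

Use the variability left after correction, since the ratio alone does not reliably cancel fading.

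1. Fit a rising or falling exponential, D(t), to each field's pre-stimulus ratio. Exclude the final frames, where calcium often remains raised.
2. Extrapolate, and multiply every cell's ratio by D(0)/D(t).
3. Check that unresponsive cells stay flat.
4. Subtract baselines, fit recovery times, and calculate their variation among coverslips and cultures.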